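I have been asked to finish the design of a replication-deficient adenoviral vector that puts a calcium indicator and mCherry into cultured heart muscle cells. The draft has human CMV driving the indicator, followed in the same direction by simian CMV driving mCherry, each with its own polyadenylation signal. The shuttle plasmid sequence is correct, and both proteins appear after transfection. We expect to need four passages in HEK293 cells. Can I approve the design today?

I should replace simian CMV with an unrelated promoter such as human EF1α, even if mCherry ends up dimmer, and use two different polyadenylation signals.

The CMV promoters share only about 61% identity, which sounds reassuring, but they can still recombine as the virus grows, probably through short conserved stretches. That would leave one hybrid promoter driving mCherry, and my indicator could be nearly gone within three passages. I would still have red cells, a good titre and a perfect plasmid sequence.

If both genes turn out to need CMV, I can mix two single-cassette vectors and titrate their ratio, provided we can accept some cells receiving only one.

The evidence covers few constructs, so I will check the redesign too. I will extract DNA from purified passage-four virus and digest it beside the parental plasmid, releasing the indicator as its own fragment. New bands, or a fragment that fades relative to the backbone bands, would point to deletion. Before dosing, I will measure indicator and backbone copies by digital PCR.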